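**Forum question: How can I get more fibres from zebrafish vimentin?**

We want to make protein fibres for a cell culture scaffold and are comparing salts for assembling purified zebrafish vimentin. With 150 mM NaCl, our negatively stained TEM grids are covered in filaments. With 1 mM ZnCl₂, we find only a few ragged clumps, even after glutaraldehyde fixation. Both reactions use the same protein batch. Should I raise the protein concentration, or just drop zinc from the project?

**Best answer**

Before doing either, run the zinc reaction directly on a glass slide and look at it unwashed. Zinc can assemble vimentin into bundles large enough for a light microscope while leaving grids almost bare. The bundles probably stick poorly or leave during blotting and washing, though that explanation is untested. Fixation does not solve the problem.

1. Bring the protein to 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT.
2. Pipette 5 µL onto a slide and stir in 5 µL of 2 mM ZnCl₂, giving your 1 mM. Also try 500 µM and 2.5 mM final.
3. Cover with a coverslip and leave for about 15 minutes at room temperature. Do not rinse it or let it dry.
4. Search wide fields by differential interference contrast (DIC) for long, thick fibres, then zoom in.
5. Compare slides with no added salt, 150 mM NaCl, and zinc without protein. Keep TEM for the NaCl reaction, because DIC cannot resolve its 10 nm filaments.

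Then check what you have. Centrifuge a parallel reaction at 100,000 × g for 30 minutes and run pellet and supernatant on a gel. A substantial pellet suggests that your grids missed the product.

To show that the fibres contain protein, label some vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and assemble on a slide for confocal imaging. To detect zinc, add 1 mM Zinquin acid to an unlabelled reaction before covering, excite near 360 nm, and collect at 450–520 nm. Treating the 500 µM reaction with the chelator TPEN at 1 mM for 30 minutes should disorganize reversible bundles and dim that signal.

The evidence is strongest for hamster vimentin at 2.5 mM zinc, so let your own titration decide for zebrafish. Glass and mixing may also influence fibre shape.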